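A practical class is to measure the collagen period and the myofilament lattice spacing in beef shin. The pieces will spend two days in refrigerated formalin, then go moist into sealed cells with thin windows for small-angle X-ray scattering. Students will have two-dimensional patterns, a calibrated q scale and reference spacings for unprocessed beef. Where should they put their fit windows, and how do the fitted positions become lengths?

Peak positions follow from the repeats present at the time of scanning, so first ask whether preparation has changed those repeats. It can. Limited evidence from muscle embedded in Technovit 9100 shows collagen peaks disappearing and myofibril peaks moving to about 1.4 times their native q, where native windows miss or misassign them.

These pieces, however, are briefly fixed, unembedded and protected from drying. Refrigerated formalin holds the collagen period within 0.25% over 72 hours and leaves the muscle peaks near native. The ordinary derivation applies.

1. Waves scattered by a repeat d reinforce when qd is a multiple of 2π. Collagen, with axial period D, therefore gives orders at q = 2πn/D. For a reference period near 67 nm, these fall about 0.094 nm⁻¹ apart.
2. Myofilaments pack side by side in a hexagonal lattice. Its first reflection lies at q(1,0) = 2π/d(1,0). The (1,1) planes are closer together by a factor of √3, so their reflection lies at √3 times that q.
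3. Lengthwise repeats scatter along the fibre axis, and sideways packing scatters across it. Extract a meridional profile along the collagen direction and an equatorial profile perpendicular to the muscle fibres.
4. Sum each set of profiles and look at the peaks. Post-mortem muscle sometimes lacks myofibril peaks even without treatment, so fit only those present.
5. Centre the windows on the positions calculated from the references, and fit each peak over a local background.
6. Plot collagen peak position against order n and calculate D as 2π divided by the slope. For muscle, confirm a position ratio near √3 and calculate d(1,0) = 2π/q(1,0).

Nothing in this preparation calls for rescaling. Have the students use windows at the native positions and report both lengths as near-native.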